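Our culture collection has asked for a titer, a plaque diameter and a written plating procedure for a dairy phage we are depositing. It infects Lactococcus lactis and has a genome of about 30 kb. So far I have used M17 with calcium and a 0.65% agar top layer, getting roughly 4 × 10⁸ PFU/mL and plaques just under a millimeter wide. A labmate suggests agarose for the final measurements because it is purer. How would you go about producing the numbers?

Both the number and the width of plaques depend on the gel in which they grow. Customary overlays of 0.5–0.75% can put a titer severalfold too low. As the gel softens, counts rise and then level off, although plaques may keep widening. You want to work where the count is level.

Purity will not get you there. Dilute agarose can produce plaques half the size of those in the same percentage of agar, or smaller, and may lose something like a third of the count. Its stronger gel probably impedes the phage. That explanation is inferred, and the supporting evidence is from one coliphage, so test your own system as follows.

1. Prepare your calcium-supplemented broth with 3 g/L bacteriological agar. This 0.3% overlay is your starting choice. Make 0.2% and 0.5% versions too, and use 1.5% agar underneath.
2. Plate the same dilution series in all three, in duplicate, and do the whole exercise three times independently. Fix the cell density, incubation and overlay volume. The guidance is based on 10 mL layers, and thinner ones may behave differently.
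3. Leave the dishes on a level bench at about 20 °C for 30 minutes, giving 0.2% extra time. Keep the lids uppermost during incubation if the layer might slide.
4. Photograph each dish with a ruler and measure plaques that stand alone.
5. Divide the count by milliliters plated times dilution. For example, 120 plaques from 0.1 mL at 10⁻⁶ would mean 1.2 × 10⁹ PFU/mL.
6. Plot log titer against agar percentage and find the plateau. Choose its softest overlay that sets dependably without plaques merging. Usually 0.3% is practical, while 0.2% with sparser plates is an option when size matters most.

Send the exact recipe with your numbers, since results from other overlays will not be directly comparable. Describe the titer as the best recovery under those conditions, because a plateau cannot show that every infectious particle formed a plaque.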